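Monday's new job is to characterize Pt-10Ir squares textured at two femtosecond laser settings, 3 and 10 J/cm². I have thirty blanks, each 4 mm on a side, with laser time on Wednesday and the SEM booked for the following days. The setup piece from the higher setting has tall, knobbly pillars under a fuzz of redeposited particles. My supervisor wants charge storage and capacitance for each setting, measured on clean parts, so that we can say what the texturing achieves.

The cleaning could distort this comparison. My habit would be a minute of sonication in ethanol, but at 10 J/cm² those knobs can break away in pieces as large as 5–10 µm. I would see plenty of texture afterward and blame the laser for the reduced numbers. A plateau with longer sonication would prove nothing about the first minute. Nor can I leave the fuzz, since it sheds during cycling.

I will use CO₂ snow, which stabilizes about equally well and generally keeps more charge storage and capacitance. It can still remove 2–4 µm pieces, and my report must say so.

First I will fix each blank down, with the nozzle directed at the laser spot about 30° to the stage. At 3 J/cm², I will texture a segment and then spray. At 10 J/cm², I will also try spraying while lasing, which may do better despite smoothing one side of the pillars. That costs roughly 16% of the fluence, so I need an energy reading through the jet.

To set distance and duration, I will match locations before and after spraying at about 1,000×, 5,000× and 20,000×, measure missing features and take the softest setting that clears the fuzz. Simultaneous spraying needs separate comparison parts.

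Next, at least three squares per condition, including uncleaned controls at both fluences, get 45 cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl.

Before and after cycling, I will reconstruct heights from 0° and 15° SEM pairs. Root-mean-square height and developed area ratio (true over projected area, minus one) should shift far less than in controls. The deep texture reconstructs badly, so there I will compare pictures directly, remembering that gray patches could be salt.

Finally, I will rank stable surfaces by one cycle's ∫|I|dt and by Randles capacitance, both per geometric area. None of this establishes implant lifetime.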